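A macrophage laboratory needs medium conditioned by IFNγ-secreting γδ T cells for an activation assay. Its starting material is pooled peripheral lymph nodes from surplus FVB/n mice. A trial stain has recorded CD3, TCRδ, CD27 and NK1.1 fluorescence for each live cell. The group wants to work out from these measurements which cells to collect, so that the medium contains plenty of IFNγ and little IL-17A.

The donors are FVB/n, so marker frequencies learned in C57BL/6J cannot be assumed. A sorter sees only surface fluorescence, and what it collects depends on how often each subset carries the marker.

Let p be the IFNγ-biased share of γδ T cells, treating the rest as IL-17-biased. If these subsets pass a gate with probabilities a and b respectively, the collected IFNγ-biased share is:

P = pa / [pa + (1 − p)b].

Thus P exceeds p only when a exceeds b.

For NK1.1, that condition holds in C57BL/6J. In FVB/n, NK1.1 favours CD27⁻ IL-17-biased cells, making b larger, so the identical gate depletes the wanted subset. CD27 satisfies the condition in both strains.

Therefore, collect CD27⁺ γδ T cells using a fluorescence-minus-one threshold, and leave NK1.1 unrestricted. A second gate necessarily costs cells, and whether NK1.1 distinguishes better secretors within the FVB/n CD27⁺ population is unknown.

The evidence behind these inequalities is thin. Check them by treating kept and discarded fractions with PMA, ionomycin and brefeldin A for three hours, then staining for IFNγ and IL-17A.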